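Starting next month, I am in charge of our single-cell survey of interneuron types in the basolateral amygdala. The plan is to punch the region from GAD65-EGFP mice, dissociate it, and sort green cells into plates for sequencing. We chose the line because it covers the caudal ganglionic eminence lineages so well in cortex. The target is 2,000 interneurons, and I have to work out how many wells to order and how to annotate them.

Two thousand wells will probably leave me well short. In this part of the amygdala the reporter also seems to light up principal neurons, at around a third of labeled cells. No improvement in sort purity will exclude cells that really express EGFP.

Before ordering, I will stain tissue from several animals for CaMKII plus interneuron markers, adding Slc17a7 and Gad1 in situs if possible. I want my own number because support for that third is modest and its cause is unknown. With p as the fraction of examined green cells carrying the excitatory marker, I need at least 2,000/(1 − p) wells. My placeholder is 3,000, before quality losses.

Annotation has to begin with class. Cells expressing Slc17a7 go in the principal group, those expressing Gad1, Gad2 and Slc32a1 go in the inhibitory group, and unclear ones stay unresolved. Only confirmed inhibitory cells enter the subtype proportions, which I will recalculate with the unresolved cells as a check. Finally, I will compare my glutamatergic share with the sections. Finding hardly any would make me question my gates and labels.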